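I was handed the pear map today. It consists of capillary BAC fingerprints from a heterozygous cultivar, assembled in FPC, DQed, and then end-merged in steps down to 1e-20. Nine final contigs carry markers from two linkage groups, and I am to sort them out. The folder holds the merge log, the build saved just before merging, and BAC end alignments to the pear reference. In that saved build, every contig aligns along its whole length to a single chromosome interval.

My instinct is to audit the merges, weakest first. Is there a reason that would fail?

It fails when false joins form in the initial build. Strong band sharing, perhaps from repeats, can hold unrelated regions together through the DQer and even through a rebuild at 1e-60. Such contigs often retain about 20% or more questionable (Q) clones, and no merge log would point to them. I would then rank by Q fraction, checking random low-Q contigs as well, since that warning sign has had mixed results between labs.

But here every contig was anchored from end to end in one place before merging. The starting pieces have already passed the test that a Q ranking would lead me to. Any false join came later, so the ordinary audit is right.

1. I will trace the nine contigs through the log and list their component pieces and the cutoff of each join.

2. Starting with the loosest cutoff, I will compare the reference positions on either side of each join. I will use repeat-masked ends that map unambiguously, in consistent orientation, within about twice the mean insert length.

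3. Where at least two clones on one side anchor to one chromosome and at least two on the other side anchor to another, I will undo the merge. Distant clusters on one chromosome also count against a join.

4. Where the conflict comes down to one clone, I will correct its marker assignment or remove it, and keep the contig.

5. Where two pieces cover the same reference interval, I will not call the join chimeric, because they may be the two haplotypes.

6. I will confirm that each resulting contig maps to one region. Since the alignments already exist, I will also run the same comparison by script across all remaining merges.

I will begin with the joins made at 1e-20.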